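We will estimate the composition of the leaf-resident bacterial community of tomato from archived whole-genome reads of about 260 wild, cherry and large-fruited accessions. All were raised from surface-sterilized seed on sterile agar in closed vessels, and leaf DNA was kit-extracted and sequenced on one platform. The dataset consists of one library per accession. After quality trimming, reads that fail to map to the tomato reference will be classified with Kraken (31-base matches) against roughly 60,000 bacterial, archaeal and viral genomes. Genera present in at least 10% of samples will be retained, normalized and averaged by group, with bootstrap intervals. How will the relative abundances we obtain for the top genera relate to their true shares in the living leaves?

I'll start with how many bacteria these leaves could contain. Surface sterilization and closed, sterile culture remove the soil, air and water sources that normally colonize a leaf. Some internal seed bacteria may survive and reach the shoot, but I expect a sparse population. Extraction then leaves behind some tough-walled cells, while adding DNA from reagents and handling. Library preparation and sequencing can add more, including reads from neighbouring libraries.

Could that background really outweigh the residents? It only needs to match their DNA to halve their apparent shares. In a well-colonized field leaf it might be minor, but here it could easily equal or exceed them. Abundant tomato DNA dilutes both sources alike, so it doesn't improve their ratio, and removing host reads leaves that ratio intact.

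Next I follow the unmapped reads. They include tomato sequence that is divergent or missing from the reference, especially in wild accessions, and possibly human DNA. The database offers neither a correct destination. Most will stay unclassified, but organellar, low-complexity and contaminated database sequences can produce bacterial assignments. With so few genuine reads, even a small error rate matters, and it could create a false wild versus cultivated difference.

The 10% filter then favours recurring contaminants while potentially discarding residents confined to a few seed lots. Normalization scales whatever remains to 100%, and bootstrapping puts intervals around that biased mixture.

So I expect the top genera to be substantially, and perhaps mostly, contaminants or misassignments. Their abundances will overstate their shares in the leaves, which may be zero, while true residents are understated. I would reclassify with plant and human genomes included, check for genome-wide coverage, and look for batch associations and typical skin or reagent genera such as Cutibacterium and Ralstonia. Without blanks, though, I would report only bacterial sequences detected in the libraries. Establishing residence needs fresh plants, extraction blanks and absolute load measurements.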